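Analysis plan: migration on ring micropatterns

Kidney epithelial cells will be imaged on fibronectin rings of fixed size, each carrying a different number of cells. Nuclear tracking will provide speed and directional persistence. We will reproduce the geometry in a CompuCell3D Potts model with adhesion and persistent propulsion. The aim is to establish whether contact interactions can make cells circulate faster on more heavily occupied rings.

Such models are usually judged by overlaying speed curves, but this can reward simulated cells that overtake by fragmenting through their neighbours. We will therefore first inspect individually coloured cells and plot the fraction with multiple connected components against occupancy.

All occupancies will then be rerun with connectivity enforced and other settings fixed, checking that a cell alone still circulates realistically. How much this matters on rings is unknown, so both curves will be reported. Any acceleration lost together with fragmentation will be classed as artefactual, particularly if persistence never rose alongside it.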